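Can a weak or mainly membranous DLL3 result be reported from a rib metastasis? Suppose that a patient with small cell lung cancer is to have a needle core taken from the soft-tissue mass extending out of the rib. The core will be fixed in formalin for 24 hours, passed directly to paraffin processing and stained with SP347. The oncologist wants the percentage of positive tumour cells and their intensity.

The important detail is that this core comes from soft tissue and goes straight from formalin to processing. Although the request form will say bone metastasis, the specimen never enters a decalcifier.

Concern about such results arises after prolonged strong acid treatment. In formalin-fixed cell blocks, 24–48 hours in Sakura TDE30 reduces true DLL3 staining. It can also cause false membranous staining, for which the support is limited to a visual impression in a single line. With that kind of exposure, a laboratory should compare treated and untreated halves of negative and low-positive controls before releasing membranous-only, weak or negative results. Both effects depend on a step that this core does not undergo, so the routine procedure applies.

1. Fix and embed the core as planned. Formalin is appropriate, whereas Cytolyt would give weaker DLL3 staining.
2. Examine a haematoxylin and eosin section to confirm that there is enough viable tumour, and mark any crushed or necrotic areas to avoid.
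3. Stain with SP347, including the usual positive control and a negative reagent control.
4. Confirm that the positive control stains as expected and the reagent control is clean. If either fails, repeat the run as you would for any specimen.
5. Assess the viable tumour cells. Expect granular cytoplasmic staining, and count membranous staining under your normal criteria, because real DLL3 also occurs on the membrane.
6. Record the percentage of positive cells, their intensity and their pattern. State in the report that the material is formalin-fixed and undecalcified, so that a later reader does not assume acid treatment from the biopsy site.

There is no reason here to validate a decalcifier, label membrane staining indeterminate or request another biopsy. With acceptable run controls, score the core as usual and release the result, whether it is strong, weak, membranous or negative.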